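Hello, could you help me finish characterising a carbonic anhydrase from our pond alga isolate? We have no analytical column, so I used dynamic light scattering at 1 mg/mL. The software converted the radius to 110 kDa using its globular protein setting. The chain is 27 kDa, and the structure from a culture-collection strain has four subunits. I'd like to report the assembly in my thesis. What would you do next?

Keep four as a candidate. Your instrument infers mass from hydrodynamic size, so a different assembly or a mixture can reproduce the crystal's number.

First, align your isolate's sequence with the crystallised one, because a single cysteine can sometimes change the subunit count. Next, run SDS-PAGE with and without reductant. Then obtain shape-independent masses by native mass spectrometry at about 0.4, 4 and 37 µM of subunits, the last matching your sample. If the gel shows linked dimers, repeat with DTT. Report each species alongside its sequence variant, buffer, concentration and redox state.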